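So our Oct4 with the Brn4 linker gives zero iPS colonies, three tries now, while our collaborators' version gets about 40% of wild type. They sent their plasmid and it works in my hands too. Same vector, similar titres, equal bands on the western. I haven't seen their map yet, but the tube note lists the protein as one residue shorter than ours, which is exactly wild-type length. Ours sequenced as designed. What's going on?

Most likely your swap brought in an extra arginine that theirs leaves out. Their plasmid working in your hands, with matched titre and expression, points firmly at the protein design. The basic cluster that begins the homeodomain is one residue longer in Brn4 than in Oct4, so an equal-length swap can count its first arginine as linker.

The possibilities, in my order of preference, are these:

- That arginine extends Oct4's cluster. This changes charge and spacing beside a DNA-binding element and could abolish colonies, though which change matters is uncertain. End the Brn4 segment just before its whole basic run and resume at the first residue of Oct4's, accepting the shorter protein.
- Your boundaries replace an Oct4 residue that theirs retains. The start of the Oct4 linker forms a helix important for reprogramming, and point mutations there can abolish colonies while sparing expression and DNA binding. Restoring the Oct4 residues at that join should help.
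- Your extra residue shifts the register. Within a helix, one residue rotates what follows by about 100 degrees, potentially turning an interaction surface away. Deleting it at the right position would fix that.
- Their construct differs elsewhere, such as in the species of origin or a tag junction, and the length note is incidental or wrong.

Send their plasmid for whole-plasmid sequencing today, along with yours if you only checked the insert. Align both translations with Oct4 and Brn4, anchoring on the conserved POU-specific domain and homeodomain. Match the basic clusters at both ends, with a gap inside Oct4's. Each chimera's cluster should read exactly like Oct4's.

If the only difference is one residue, you already have your explanation. If there are several, move each of their junctions into your construct separately, and include the single deletion. Run those beside wild type, both original chimeras and a no-Oct4 control. If the proteins prove identical, reclone your insert into their backbone.

Should you need the mechanism, make any extra arginine neutral to separate charge from spacing. Also compare nuclear staining and binding with Sox2 on a composite Sox/Oct probe, bearing in mind that normal binding doesn't guarantee reprogramming. If you just need a working chimera, use theirs. I'd hold off concluding that the Brn4 linker can or cannot replace Oct4's until you know the exact junctions and how much Oct4 linker each retains.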